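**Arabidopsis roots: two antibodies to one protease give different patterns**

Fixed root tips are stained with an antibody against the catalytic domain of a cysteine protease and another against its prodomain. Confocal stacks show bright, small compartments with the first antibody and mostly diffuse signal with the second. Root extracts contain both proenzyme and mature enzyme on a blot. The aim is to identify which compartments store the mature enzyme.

**Possible causes:** The compartments may hold mature enzyme, or proenzyme whose prodomain is concealed by folding or a partner. The extract blot cannot decide, because denaturation uncovers epitopes and extraction loses location.

**Deciding test:** Stain roots that lack the mature form.

1. Find a line or growth stage with proenzyme but no mature band on a reducing blot. Do not assume an inhibitor achieves this.
2. Stain and image control and test roots identically with both antibodies, using at least three independent batches.
3. In summed stacks, measure each stain's punctateness as 100 × standard deviation / mean cytoplasmic intensity, excluding nuclei. Also calculate three-dimensional Pearson's correlation with a compartment marker.
4. Compare the gap between antibodies across samples.

**Action:** If the control retains the gap, or no control exists, report "protease without an accessible prodomain epitope" and leave the form unassigned. A gap seen only alongside cleavage supports mature enzyme, which you should confirm by blotting isolated compartments.

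**Limits:** Concealment has been inferred from one animal cell background. Check for off-target staining in knockout roots.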